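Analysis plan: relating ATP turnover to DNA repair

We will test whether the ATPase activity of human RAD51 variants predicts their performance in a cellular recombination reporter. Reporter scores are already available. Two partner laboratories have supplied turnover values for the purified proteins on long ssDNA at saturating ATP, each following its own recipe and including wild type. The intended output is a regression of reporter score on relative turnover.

Before pooling, we will calculate each laboratory's nucleotides per protomer. Wild-type hydrolysis falls beyond an optimum near three, so normalizing at excess DNA could score a roughly half-speed variant as normal and distort the regression.

Values will qualify only if wild type was demonstrably near its peak. Because masking may differ among variants, each protein will be titrated at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer. Turnover at the common optimum will be the predictor. Variants peaking later will be analyzed separately, after concentration and binding checks.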